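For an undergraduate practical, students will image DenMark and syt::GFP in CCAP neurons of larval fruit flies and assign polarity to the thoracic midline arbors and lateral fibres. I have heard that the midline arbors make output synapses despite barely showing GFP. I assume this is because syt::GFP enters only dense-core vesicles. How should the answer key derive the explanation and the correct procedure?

Begin with what is observed. In these cells, syt::GFP closely tracks peptide, so lateral fibres are bright and the peptide-poor midline is dim. The midline nevertheless makes clear-vesicle output synapses, and nsyb::GFP labels more of it.

Your explanation goes beyond those observations. Preferential sorting to dense-core vesicles would produce this pattern, but so might a generally fainter reporter that drops below detection at the midline. Credit sorting as a reasonable hypothesis, and withhold that credit if it is stated as fact.

The procedure follows under either account. A branch looks bright only when it holds enough reporter, so brightness in one place cannot certify darkness in another. Students should therefore propose separate syt::GFP and nsyb::GFP crosses, stained identically for GFP and peptide, with the midline compared against a peptide-rich fibre in each larva. Peptide-free stretches seen only with nsyb::GFP are candidate outputs, which electron microscopy can confirm. Since nsyb::GFP also leaves parts of these arbors unlabelled, two negatives cannot prove absence.

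Give full marks for "midline output cannot be determined from these images", and mark "input-only" wrong.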